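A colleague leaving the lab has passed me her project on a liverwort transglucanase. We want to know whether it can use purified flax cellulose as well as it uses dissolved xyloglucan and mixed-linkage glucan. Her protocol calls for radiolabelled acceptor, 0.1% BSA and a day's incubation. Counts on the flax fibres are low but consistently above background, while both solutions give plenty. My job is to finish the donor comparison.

My first concern is whether the enzyme can get around on flax. At 0.1% BSA it may adsorb and work on only nearby chains, so consistent counts could be consistently too low. Percent-level BSA can relieve this with little effect on dissolved donors. I cannot assume that for a liverwort enzyme, so the first three steps matter most.

1. I will dose 20 mg portions of flax with 20 µl of mix containing 0, 0.1, 0.5, 1, 3, 5 or 10% (w/v) BSA. If enzyme is too scarce, I will start at 3%.

2. Both soluble donors get that series too. Improvement on flax alone points to the fibre surface, whereas improvement everywhere suggests a more stable enzyme.

3. For every dose, I will keep enzyme on flax overnight in a humid box, omitting acceptor. After about six hours of elution in buffer, I will assay the liquid on xyloglucan. Its activity divided by that of enzyme taken through the same handling without flax is my recovery. An upward trend would support adsorption without proving it.

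4. The comparison will use the smallest dose that brings flax close to its maximum, and I will record that dose. A ratio still moving with BSA cannot be called a preference.

5. Accessibility is a separate matter, so I will titrate and report both untreated fibres and fibres pretreated with 6 M NaOH and washed. Converting cellulose I to II can make roughly a tenfold difference. I should also check purity, since hemicellulose coatings can cost half the activity or more.

6. Any suspected activator gets tested on top of high BSA, or ordinary protein blocking could fool me.

I will fix and state the temperature, because the optimum may be warmer on cellulose. The final ratio will describe this assay, without establishing intrinsic specificity or cellulose's share in living walls, which could be much smaller.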